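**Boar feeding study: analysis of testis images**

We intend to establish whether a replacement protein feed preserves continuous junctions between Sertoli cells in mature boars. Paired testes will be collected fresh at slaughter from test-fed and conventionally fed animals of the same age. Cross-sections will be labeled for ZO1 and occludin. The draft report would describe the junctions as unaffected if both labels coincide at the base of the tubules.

That conclusion will require a surface view as well. In adult mice lacking claudin-11, these labels coincide basally in sections while ZO1 is fragmented in whole-mounted tubules. A similar discrepancy in boars would let a damaging feed pass.

For a few boars on each diet, we will section one testis and tease tubules from its partner. The tubules will receive 1 mg/ml collagenase for 5 minutes at room temperature, a wash, and 5 hours at 4°C in buffered saline containing 1% paraformaldehyde and 2 mM CaCl₂. After permeabilization, blocking and ZO1 staining, coded confocal projections of the near wall will be scored for unbroken outlines. Continuity will be reported only when both views are normal.

A reviewer asks, "How much can you trust that preparation in pigs, and what if it doesn't work?"

It works in mice, but boar tissue may need different conditions, and even perfect outlines cannot prove a seal without a tracer. If only test-fed tubules show breaks, we will stop judging continuity from cross-sections and try grazing sections of undigested tissue to exclude handling damage. If controls show breaks, we will adjust dissection, digestion and fixation before comparing diets.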